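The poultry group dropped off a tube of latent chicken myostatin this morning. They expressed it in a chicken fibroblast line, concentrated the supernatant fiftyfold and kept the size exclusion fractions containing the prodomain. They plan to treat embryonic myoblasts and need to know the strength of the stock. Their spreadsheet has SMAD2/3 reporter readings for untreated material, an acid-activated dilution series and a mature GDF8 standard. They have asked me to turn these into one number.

A quick interpolation would credit myostatin with everything acid switches on in that tube, and the myoblasts could end up underdosed. Sizing leaves fibroblast proteins in the pool, and this reporter answers to TGFβ and activins as well. A latent host factor would produce the same flat untreated wells and tidy dilution series. Little is established about this background, and I cannot assume its size in chicken cells.

The number I can defend is the part that GASP1 removes, since it selectively inhibits GDF8 and GDF11. Follistatin and kinase inhibitors act too broadly. That means a new experiment.

1. I will ask for an equal volume of empty-vector supernatant, concentrate it fiftyfold and collect identical fractions.
2. After reserving untreated portions, I will keep stock, mock and plain buffer at pH 2.5 for sixty minutes and neutralize them.
3. Each gets paired wells, with no antagonist or 100 nM GASP1, at several dilutions below the plateau. A comparable dose of mature GDF8 must go silent with GASP1.
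4. I will turn both readings into concentrations, subtract blocked from unblocked, and multiply by the dilution factor. Subtracting raw light would be wrong on a nonlinear curve. To test whether the activities really add, I will compare dilutions and check recovery of a known GDF8 spike in activated mock.
5. I expect the blocked stock to look like the activated mock. Signal in the mock with none in the buffer would point to the supernatant. If most activity resists GASP1, the stock goes back for further purification.
6. Finally, I will put latent stock on reporter cells transfected a day before with TLL2, the protease that cuts the prodomain. With mock, GASP1 and TLL2-free wells alongside, this tests the ligand without acid, though the two routes may activate different fractions of it.

I will give them GASP1-sensitive activity in mature GDF8 equivalents, and explain that this is not a mass of free protein, since active myostatin may remain prodomain-bound.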